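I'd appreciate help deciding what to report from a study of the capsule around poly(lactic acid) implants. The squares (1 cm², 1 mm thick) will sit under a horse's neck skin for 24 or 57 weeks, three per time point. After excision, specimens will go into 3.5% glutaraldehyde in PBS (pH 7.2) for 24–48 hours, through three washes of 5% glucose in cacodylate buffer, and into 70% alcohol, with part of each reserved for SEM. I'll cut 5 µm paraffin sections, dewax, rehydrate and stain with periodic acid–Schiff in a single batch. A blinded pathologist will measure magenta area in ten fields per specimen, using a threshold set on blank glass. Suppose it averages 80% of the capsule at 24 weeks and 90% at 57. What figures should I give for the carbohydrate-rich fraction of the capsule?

Report neither figure as carbohydrate-rich fraction. Glutaraldehyde preserves structure well, but it leaves free aldehydes bound to tissue, and these turn Schiff reagent magenta without any periodate oxidation. Your washes will not block them. A protein-rich capsule will therefore stain widely regardless of carbohydrate, and a blank-glass threshold will count that background as positive. Single-batch staining cannot rescue the ten-point difference, which could simply reflect denser collagen at 57 weeks.

Cut fresh sections and block the aldehydes with sodium borohydride before the periodic acid step. Set the threshold on adjacent blocked sections stained without periodate, confirm that these are essentially colourless, and remeasure. Fix a portion of future specimens in buffered formalin.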